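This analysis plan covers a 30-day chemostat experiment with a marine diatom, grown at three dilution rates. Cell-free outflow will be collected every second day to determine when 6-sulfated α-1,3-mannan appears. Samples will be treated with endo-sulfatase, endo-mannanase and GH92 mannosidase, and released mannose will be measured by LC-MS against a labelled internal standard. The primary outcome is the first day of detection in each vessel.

All outflow will be enriched by anion exchange before digestion, and every digest will also receive an exo-acting mannose-6-sulfate sulfatase. Mass spectrometry cannot recover a product that never formed. Exudate that is only concentrated and desalted can block the enzymes completely, and the internal standard would not reveal this. Without the fourth enzyme, most product would remain mannose-6-sulfate and escape the mannose channel.

Columns will be washed with 1.35 M NaCl and eluted with 2.5 M, once acid hydrolysis of pilot fractions confirms those cuts. Desalted eluates will be digested with excess enzymes (0.01–0.1 mg/mL) in 10 mM MOPS, pH 7.5, containing 0.5 M NaCl and sea salts. Control-subtracted peaks will be calibrated against digested pure mannan, and eluate mass divided by fractional recovery times sample volume.

Because the inhibition has little documentation, each negative eluate will be spiked with mannan and compared with spiked buffer. Days with comparable gains will be coded "not detected". Other negatives, including any from unpurified outflow, will be coded "inconclusive" and retested.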